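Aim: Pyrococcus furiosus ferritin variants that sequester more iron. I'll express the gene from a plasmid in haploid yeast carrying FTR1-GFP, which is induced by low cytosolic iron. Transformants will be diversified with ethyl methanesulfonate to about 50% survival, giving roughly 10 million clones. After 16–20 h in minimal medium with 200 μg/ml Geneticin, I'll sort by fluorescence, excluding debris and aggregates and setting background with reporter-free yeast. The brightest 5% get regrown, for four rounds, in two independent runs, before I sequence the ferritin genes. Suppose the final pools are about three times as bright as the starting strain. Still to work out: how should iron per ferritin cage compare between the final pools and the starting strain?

I can see the intended chain: a better ferritin lowers cytosolic iron, which induces FTR1-GFP. But the EMS is applied to whole transformants, so I need to ask where the mutations land. The ferritin gene is about 500 bases in a 12-million-base genome. At a rough estimate of tens of mutations per survivor, only about one cell in a thousand has a hit in a given ferritin copy, and very few of those hits will improve storage. Extra plasmid copies add targets but dilute each variant's effect.

Meanwhile, I can brighten this reporter simply by breaking something. Losing FET3, or the copper delivery it needs through CTR1, ATX1 or CCC2, impairs iron uptake. Defects in iron-sulfur signalling also switch on the iron regulon. Together these offer many kilobases of target, and recessive mutations show immediately in a haploid.

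Could ferritin variants still win? They would need to overcome being outnumbered, probably by orders of magnitude, by mutants that are likely brighter. Slow growth will remove some host mutants, but hardly all. Both independent runs share this bias, and reporter-free yeast cannot expose it.

I therefore expect iron per cage to be about unchanged, or lower where uptake is impaired, with mostly wild-type ferritin sequences despite the threefold brightness. I would move the recovered plasmids into fresh reporter yeast and check whether plasmid-cured isolates stay bright. For the real screen, I would mutagenise only the ferritin gene by error-prone PCR, retransform between rounds, and measure iron per purified cage.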